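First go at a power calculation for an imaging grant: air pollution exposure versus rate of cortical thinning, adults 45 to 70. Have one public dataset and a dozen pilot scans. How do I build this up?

Build it around the smallest difference in thinning rate worth detecting, the SD of individual rates, and the spread of exposure you can recruit.

If the public dataset is longitudinal, use it to estimate variation in rates at your ages, ideally from people with at least four scans over more than four years, since short-interval rates are mostly noise. Otherwise, borrow published longitudinal values, as cross-sectional data can't supply this. Your dozen pilots demonstrate feasibility, and rescanning them days to weeks later gives a rough measurement error (same-session repeats can understate it). Both estimates vary between datasets, so try values from other cohorts too. With two visits, observed rate variance is true rate variance plus twice the single-scan error variance divided by the interval squared, so longer follow-up helps considerably.

For 80% power at two-sided 0.05, N is about 7.85 × (rate SD / effect per SD of exposure)², using SDs after covariate adjustment. For illustration, a rate SD of 0.010 mm/year and an effect of 0.001 mm/year require about 785 completers, or 980 recruits with 20% loss. Normal thinning is only around 0.005 mm/year, so even that effect is substantial. Shrink published pollution estimates, which are likely to be optimistic.

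Then simulate your actual mixed model with simr in R, testing exposure by time and including neighbourhood clustering. Use mean thickness as the single primary outcome, but expect its change to be about as reliable as a typical region's, or slightly more so, because averaging shrinks true variation along with error. Show power curves across effect sizes and intervals.

If N is unaffordable, recruit from high and low exposure areas matched on deprivation. Doubling the exposure SD roughly quarters the sample.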